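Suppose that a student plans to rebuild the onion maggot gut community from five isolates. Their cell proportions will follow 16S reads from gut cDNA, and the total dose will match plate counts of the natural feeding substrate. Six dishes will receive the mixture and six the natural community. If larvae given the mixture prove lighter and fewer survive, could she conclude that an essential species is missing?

An unrealistic total dose is the first explanation most readers offer, but hers is matched to what larvae naturally meet.

The division of that dose is less secure, because it rests on an indirect measure of number. When the yield of a marker differs from one kind of cell to another, high yielders look commoner than they are, and low yielders look rarer.

Her marker is rRNA, copied into cDNA. In onion maggots it can magnify the leading genus while reducing other major genera to traces. Her mixture might thus contain every necessary species and still fail, sending her in search of a sixth that she does not need. The conclusion would not follow.

A recipe should start from DNA, since one set of strains can sustain larvae at DNA-based ratios yet be worse than no bacteria at RNA-based ratios. Laboratories have had mixed results, so she must verify this in her colony. She should sequence DNA from replicate gut pools, scale the five abundances to sum to one, and test that mixture alongside the original at the same dose. She should also add germ-free dishes, because survival below theirs indicates harm, which a missing benefit alone cannot explain. If performance remains poor, she should reduce the dominant member before seeking new strains.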